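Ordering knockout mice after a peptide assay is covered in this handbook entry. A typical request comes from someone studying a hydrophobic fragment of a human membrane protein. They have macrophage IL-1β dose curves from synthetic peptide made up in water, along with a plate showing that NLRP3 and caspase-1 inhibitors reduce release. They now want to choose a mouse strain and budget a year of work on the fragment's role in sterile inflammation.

1. Redo the curve with powder dissolved directly in neat DMSO, spanning 0.1–10 µM with matched 1% vehicle. Water can leave microparticles that mask potency and activate NLRP3 themselves.
2. Examine both preparations at 200×, because looking at the tube can miss particles.
3. Retest both with 2 µM MCC950. If only the particulate preparation responds to inhibition, hold the order, since the mice could merely confirm an artefact.
4. Choose the strain from your own particle-checked results. Findings across labs are inconsistent, and synthetic material cannot settle what the natural fragment does.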